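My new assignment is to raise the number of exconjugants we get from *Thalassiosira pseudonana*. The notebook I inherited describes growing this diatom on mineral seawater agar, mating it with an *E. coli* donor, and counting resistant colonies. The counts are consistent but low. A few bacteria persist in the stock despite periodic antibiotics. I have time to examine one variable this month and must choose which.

I should compare four days of pre-growth on ½×L1 agar with and without 5% LB. In *Phaeodactylum tricornutum*, LB roughly doubles both cell yield and exconjugants per cell, even with sparse bacteria present, so staying with mineral agar could be costing us colonies. I cannot assume that another species responds alike. I will count each harvest, check for bacterial overgrowth, and run replicate matings at equal diatom density with one donor batch. Matching density separates better conjugation from better growth. If bacteria become abundant, I will reduce them and repeat.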